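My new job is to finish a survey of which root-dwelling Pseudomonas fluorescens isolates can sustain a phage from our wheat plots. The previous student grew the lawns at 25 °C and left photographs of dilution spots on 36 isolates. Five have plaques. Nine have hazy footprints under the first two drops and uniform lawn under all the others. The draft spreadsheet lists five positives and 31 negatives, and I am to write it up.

Those nine hazy footprints never break up into plaques, and that catches my attention. Enzymes or non-productive killing could explain them, but so could a phage that multiplies without spreading well through agar. I cannot call them negative from photographs.

I need to see whether phage numbers increase. I will infect an exponential-phase broth culture of each at about 0.1 phage per cell, take a starting titre, and shake for 24 hours at 25 °C. Alongside, I will run phage in sterile medium, phage with its propagation strain, and each isolate alone. After removing cells, I will titrate on the propagation strain and calculate log10(final titre / starting titre), using duplicates in two independent runs.

Any isolate with a repeatable rise beyond titration error and the cell-free change, unexplained by resident phages, joins the hosts as amplifying in broth without plaques. Borderline results get repeated, and the rest become "no amplification detected under these conditions". I have no sound basis for predicting how many will qualify, so all nine are undetermined for now.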